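How much does measuring everything together protect me? I've been reading that rabbit cohorts given an identical vaccine can make antibodies of different potency, for unknown reasons. Assaying archived and new sera side by side doesn't remove that difference. Precision within a chosen group says nothing about choosing another.

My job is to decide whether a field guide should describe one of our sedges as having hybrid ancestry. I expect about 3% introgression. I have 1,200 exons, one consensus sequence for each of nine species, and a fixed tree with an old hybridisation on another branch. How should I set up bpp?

I too must choose a group, and my intervals will be conditional on it. My species set is the cohort, and rerunning chains is reassaying the sera. The guide could gain a false hybrid or lose a real one. Unlike the immunologist, I have no comparator that settles matters.

With single sequences, decisive support for a few percent can depend on both the species included and the other events modelled. That's known from just one event, so I must check mine. I'll start all nine species first, then run triplets and sets of five containing the old hybridisation's lineages. The fives and the nine get fitted with and without it. Unless the Bayes factor stays above 100 throughout, I won't claim hybrid ancestry, and conflicting verdicts go in as unresolved.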